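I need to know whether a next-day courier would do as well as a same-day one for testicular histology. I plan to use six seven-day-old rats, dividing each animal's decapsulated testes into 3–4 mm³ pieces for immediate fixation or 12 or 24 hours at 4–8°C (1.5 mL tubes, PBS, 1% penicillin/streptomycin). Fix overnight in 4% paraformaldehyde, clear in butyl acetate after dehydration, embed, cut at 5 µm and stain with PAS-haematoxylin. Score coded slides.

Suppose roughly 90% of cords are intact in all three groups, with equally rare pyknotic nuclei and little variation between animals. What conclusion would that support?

Let's picture what happens in the tube. Each piece is roughly 1.5 mm across and sits in a large excess of cold buffer. PBS supplies no fuel, but cooling cuts metabolic demand to a small fraction of normal, and diffusion distances are short. It is quite plausible that immature cords would keep their structure for a day. Each rat also supplies its own immediately fixed reference, so we can separate storage effects from animal differences.

Could handling or processing damage hide a storage effect? Cutting, paraformaldehyde fixation and embedding can all distort cords, but they would have to spoil much of the fresh tissue to obscure further deterioration. With about 90% intact at baseline, we have plenty of room to see a decline. PAS outlines the basement membrane and haematoxylin shows condensed nuclei, so appreciable detachment, disruption or pyknosis should be visible.

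Could cold-injured cells still look normal? They could, because apoptosis proceeds slowly in the cold and some injury appears only after rewarming. That would matter if we were sending tissue for culture or grafting. Here we fix it on arrival and ask about its histology, so damage that would emerge later doesn't change our answer.

We can therefore conclude that up to 24 hours at 4–8°C in PBS with antibiotics preserves cord architecture and nuclear appearance in these seven-day-old rat testis pieces about as well as 12 hours or immediate fixation. That supports using the next-day courier for routine histology, provided the package holds that temperature without freezing and the total time from dissection to fixative stays within 24 hours.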